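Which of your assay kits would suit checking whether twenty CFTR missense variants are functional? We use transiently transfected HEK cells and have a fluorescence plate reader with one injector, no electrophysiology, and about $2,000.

I don't sell kits, but for your setup I'd use the halide-sensitive YFP quenching assay. It needs one injector, a YFP-H148Q/I152L plasmid and inexpensive reagents, so it should fit your budget if the variants are already cloned.

Cotransfect YFP and CFTR in polylysine-coated, black, clear-bottom 96-well plates. After 48 hours, wash and leave 60 µL PBS with 10 to 20 µM forskolin for 20 minutes. Reading one well at a time at about 485 nm excitation and 520 nm emission, record two seconds of baseline, inject 165 µL PBS with sodium iodide replacing sodium chloride, and follow for 15 seconds. Inject gently, because detaching cells can mimic quenching.

Normalize to starting fluorescence and compare initial quench rates, using four wells per variant across three transfections. Include wildtype, YFP alone, F508del and G551D, and confirm specificity with 10 µM CFTRinh-172.

For weak variants, rescue by acute 1 µM ivacaftor suggests a gating defect, while loss of mature band C on a Western indicates a processing defect. Overexpression can hide mild defects, so retest apparently normal variants with less DNA.

If you prefer a kit, Molecular Devices' FLIPR Membrane Potential assay works with forskolin and a low-chloride buffer, but it is less direct and costs more. Check your filters before ordering.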